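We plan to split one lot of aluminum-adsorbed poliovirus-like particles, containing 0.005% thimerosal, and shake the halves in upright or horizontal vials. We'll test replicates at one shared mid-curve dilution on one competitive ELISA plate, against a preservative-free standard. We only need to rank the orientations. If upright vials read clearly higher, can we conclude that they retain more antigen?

Your samples carry something into the assay that the standard doesn't, which can suppress signal and bias estimates. Thimerosal in the supernatant can lower the maximum signal and alter the slope, probably by affecting coating antigen or antibody, so potency may be overstated.

To manufacture a difference between your groups, though, it would have to reach them unequally. Both come from one lot and are tested at one dilution. In both, more antigen still leaves less antibody and gives less color, and converting through one steadily falling standard curve cannot swap their order.

So yes, you can. Run the plate with your usual standard, and if the gap exceeds replicate scatter, report that upright vials retain more native antigen.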